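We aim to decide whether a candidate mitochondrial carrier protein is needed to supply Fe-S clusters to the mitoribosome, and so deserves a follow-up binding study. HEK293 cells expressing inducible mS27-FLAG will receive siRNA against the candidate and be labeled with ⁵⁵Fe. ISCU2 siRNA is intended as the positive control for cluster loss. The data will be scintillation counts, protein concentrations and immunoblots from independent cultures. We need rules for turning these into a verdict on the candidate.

The verdict requires a signal known to belong to the ribosome, and ISCU2 depletion may not establish that. It makes cells accumulate iron and may raise pull-down counts despite real clusters. Findings vary among laboratories, so we will check its behavior in our cells.

1. We will run four treatments: mock, candidate siRNA, ISCU2 siRNA, and combined siRNAs against the cluster-ligating subunits mS25 and bS18m. Each will be applied to bait cells and to mitochondria-targeted FLAG-EGFP cells.
2. We will transfect on days 0 and 3, add ⁵⁵Fe-transferrin after the second transfection, induce with 2 μg/ml doxycycline on day 4, and harvest on day 6.
3. We will pull down from lysed mitochondria-enriched fractions, confirm each knockdown, and blot for recovered bait and partners.
4. We will divide lysate and resin counts by input protein. Net signal will be the normalized bait value minus the matching FLAG-EGFP value. This subtraction would miss any surplus iron bound to the ribosome itself.
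5. We will keep ISCU2 as the positive control if bait counts fall with steady background and recovery. Flat or higher counts with increased lysate iron or background will make that arm uninformative. If nothing changes, specificity will rest on independent evidence.
6. We will accept the signal as ribosome-associated if subunit depletion lowers it toward background while lysate ⁵⁵Fe stays similar. This ties iron to the particle without locating it at particular cysteines. If neither control works, we will repair the assay before scoring the candidate.
7. We will divide the candidate's net signal by the mock's, and inspect its lysate counts too.

If recovery falls along with the signal, we will investigate ribosome assembly first. If the ratio fails to fall while lysate iron or background rises, we will keep the candidate as unresolved. If everything is unchanged, we will lower its priority. If the ratio falls with steady background and recovery, we will begin the binding study.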